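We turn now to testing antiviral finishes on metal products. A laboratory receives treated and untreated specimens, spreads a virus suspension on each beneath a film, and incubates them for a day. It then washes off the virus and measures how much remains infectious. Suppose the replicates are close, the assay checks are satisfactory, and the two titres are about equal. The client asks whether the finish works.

Equal titres could mean that neither surface does anything, or that both do a great deal. Stainless-steel filter, for instance, can reduce recoverable coronavirus OC43 ten-thousandfold or more over a day of wet contact. To tell these possibilities apart, you need an inert surface on the same clock.

Begin with the absolute titres. If untreated specimens lost much more than a log, or ended near the detection limit, repeat the test. Also check that they meet the standard's minimum recovery.

In the repeat, include at least three empty sterile plastic dishes, keeping inoculum, film, incubation and recovery the same. Wash some untreated specimens straight after inoculation.

Now calculate four mean log₁₀ titres per cm²: U₀ at the start, and P, U and C for incubated plastic, untreated and coated surfaces. Report U₀ − P as background decay, P − U as substrate activity, U − C as the standard reduction, and P − C as the coated article's activity. Declare that last figure a departure from ISO 21702, and remember that exposed metal may contribute. An article can be active and still do worse than bare metal.

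If U is near P and well above detection, the standard answer stands. If both have collapsed, use a shorter exposure. If U lies far below P, look for conditions in which the metal is inactive.

To do that, put 75 µL of virus on coated and untreated 2.5 cm squares and on plastic. Leave them uncovered in a safety cabinet until dry, about three hours, then recover and titrate. Only when U remains close to P should you credit U − C to the finish. Even then, the loss may include retained virus.

The evidence behind this is limited. Other viruses can survive well on the same steel, and drying can weaken a coating's effect, so check every combination of virus, substrate and exposure.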